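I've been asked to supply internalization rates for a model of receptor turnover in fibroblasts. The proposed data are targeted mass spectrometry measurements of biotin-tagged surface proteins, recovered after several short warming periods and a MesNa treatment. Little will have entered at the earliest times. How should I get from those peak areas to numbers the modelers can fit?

Each peak will combine internalized receptor with surface receptor whose tag survived reduction, so my earliest points will be inflated most. That leftover differs from lab to lab. I'll measure mine in stripped cells kept cold throughout and set it against early uptake.

If it's substantial, I'll cap it with free streptavidin while cells are intact, then wash well before lysis. Capping works in HeLa, but my fibroblasts must show reduced background with net uptake preserved. Capped or not, I'll subtract an identically handled cold control from every point before anyone fits rates.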